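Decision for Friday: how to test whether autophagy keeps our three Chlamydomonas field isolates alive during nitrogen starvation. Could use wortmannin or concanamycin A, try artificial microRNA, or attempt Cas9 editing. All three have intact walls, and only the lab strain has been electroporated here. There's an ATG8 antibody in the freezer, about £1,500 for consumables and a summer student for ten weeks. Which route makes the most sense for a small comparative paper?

I'd build the paper on survival and autophagic flux, using concanamycin A in all three isolates, with an existing autophagy mutant as a genetic reference. Editing three untested, walled isolates is too much to rely on in ten weeks. Artificial microRNA faces the same transformation hurdle and is prone to silencing, while wortmannin is unstable and hits other lipid kinases.

1. Before the student arrives, request a published atg8 or atg3 mutant with its parent and, ideally, a complemented line. Check that the antibody detects ATG8 in each isolate.

2. In weeks one and two, titrate concanamycin around the usual 0.1 µM, trying 0.03 to 1 µM with matched DMSO. Choose the lowest dose at which ATG8 accumulation levels off in each isolate, to reduce the risk of mistaking poor uptake for independence from autophagy.

3. In weeks three to eight, wash log-phase cells twice into nitrogen-free TAP and compare them with nitrogen-replete cultures, each with and without drug, in three independent runs. Plate for colonies on days 0, 2, 4, 7 and 14, washing out the drug first and normalising to day zero. Check for clumping, which distorts counts.

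4. Blot at 0, 8 and 24 hours, using 15% gels to resolve lipidated ATG8. Extra accumulation with the drug indicates flux. Leave the last fortnight for repeats.

The main weakness is that concanamycin blocks vacuolar acidification generally. If it kills fed cells or markedly hastens death of the starved mutant, you can't attribute its effect to autophagy alone, so shorten exposure or rest the paper on flux and survival. Conversely, an isolate that survives treatment may be only partly inhibited, so report it as less drug-sensitive and leave its need for autophagy open. Agreement with wortmannin wouldn't settle that, since both drugs could enter it poorly. Keep cultures to a few millilitres, as the drug will be a major expense.

This supports a claim that autophagy probably contributes to survival. If you need to prove a requirement, spend about £400 piloting Cas9 ribonucleoprotein against ATG8 in one isolate, ideally the least drug-sensitive, removing the wall with autolysin and co-delivering a resistance cassette. Drop it if there are no transformants by week four.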